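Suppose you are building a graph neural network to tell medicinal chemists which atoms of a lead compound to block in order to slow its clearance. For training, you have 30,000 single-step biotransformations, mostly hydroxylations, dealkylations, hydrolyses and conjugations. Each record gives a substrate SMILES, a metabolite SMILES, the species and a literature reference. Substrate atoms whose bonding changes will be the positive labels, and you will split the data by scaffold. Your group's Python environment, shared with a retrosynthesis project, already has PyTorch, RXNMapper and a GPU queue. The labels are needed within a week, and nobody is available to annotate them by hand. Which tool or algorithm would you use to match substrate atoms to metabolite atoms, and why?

Start with what a record contains. There is one substrate and one metabolite, usually sharing nearly their whole skeleton. A hydroxylation adds an oxygen with no listed source, a conjugation may add an entire sugar, and a dealkylation drops a fragment. We need to locate that small edit.

RXNMapper is installed and would finish quickly. However, it learned from synthetic patent reactions, where product atoms generally come from the listed reactants. Your metabolites often contain atoms that appear nowhere on the left. It could assign an existing oxygen to the new hydroxyl, or substrate carbons to a glucuronide, making untouched atoms look reactive. That is a risk rather than a measured failure, but such errors would recur within reaction classes. A scaffold split would not expose them, because training and test labels would share the same bias.

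A maximum common substructure search fits these records more directly. It matches the conserved skeleton and leaves added or lost atoms unmatched, so the sites of change lie at the boundary.

Could that mislead us too? Rearrangements can defeat it, but they should be a small minority of the chemistry you describe. Searches can be slow, but 30,000 closely related pairs should be manageable in parallel with a timeout. Oxidation of an alcohol could break a strict match, which we avoid by allowing bond orders to differ and comparing them afterwards. Ester hydrolysis leaves the origin of one oxygen ambiguous, but a consistent rule labelling the carbonyl carbon gives chemists the site they need. Symmetry matters more, since an arbitrary choice between equivalent positions would label a true site as negative.

I would use RDKit's maximum common substructure search, matching elements and ring membership with flexible bond orders, and derive labels from the changed bonds at the retained skeleton. I would take two precautions: extend each positive label to symmetry-equivalent atoms, and automatically set aside records that time out or imply several separate reaction centres. I am fairly confident that this will give cleaner labels than RXNMapper within your week.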